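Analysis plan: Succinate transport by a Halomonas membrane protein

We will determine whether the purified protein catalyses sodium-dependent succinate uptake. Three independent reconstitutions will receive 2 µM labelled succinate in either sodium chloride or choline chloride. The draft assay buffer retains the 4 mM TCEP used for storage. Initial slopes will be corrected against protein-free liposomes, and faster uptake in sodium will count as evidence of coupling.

Rates in the draft buffer may approach background in both salts, and will not be interpreted as inactivity. TCEP's three carboxylates make it a presumed inhibitor at millimolar levels, regardless of its greater size than succinate.

The primary analysis will therefore use protein exchanged into, and assayed in, 5 mM β-mercaptoethanol. Because the precedent is limited to one transporter, we will also measure rates at 0, 0.5 and 4 mM TCEP, holding final pH, sodium and potassium constant. Any concentration that slows uptake will be excluded from the assessment of coupling.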